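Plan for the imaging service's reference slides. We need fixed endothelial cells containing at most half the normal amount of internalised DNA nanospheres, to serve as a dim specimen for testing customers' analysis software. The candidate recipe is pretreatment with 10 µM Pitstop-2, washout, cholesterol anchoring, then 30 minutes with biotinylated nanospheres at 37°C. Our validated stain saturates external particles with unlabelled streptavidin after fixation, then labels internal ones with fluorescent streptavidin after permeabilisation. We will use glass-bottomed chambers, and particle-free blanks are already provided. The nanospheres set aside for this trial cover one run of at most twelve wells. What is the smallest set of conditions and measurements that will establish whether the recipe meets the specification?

Your specification is a ratio of internal signal in treated cells to that in normal cells, so the essential comparator is a vehicle-treated group taken through the same washout, anchoring and incubation. Pitstop-2 inhibition is reversible, and uptake could recover during those steps or proceed by routes it does not block. That might make the recipe fail, but the comparison would report the failure correctly.

The drug also has effects beyond clathrin and could reduce anchoring itself. You would need to separate those possibilities to claim a mechanism, but fewer internal particles make a dim specimen whatever the cause. Transferrin uptake, an inactive analogue and a surface-binding measurement would therefore not change your verdict.

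Particles left on the surface could be mistaken for internal ones, but your validated blocking step already deals with that, so a cold control would add little. Endogenous biotin and autofluorescence contribute background, which your particle-free blanks let you subtract. Nanospheres stuck to the glass are exposed to the block and should stay dark too. Cell loss would lower the brightness of a whole field, but measuring per cell removes that problem.

What remains is precision near the cutoff. Cells in one well share their handling, so wells are your replicates, and with only one run the material is best spent on replicating the two groups.

Run six wells with the exact recipe and six with matched vehicle. Measure blank-subtracted, integrated internal fluorescence per cell at identical, unsaturated settings, and average within each well. Accept the recipe if the upper 95% confidence limit of the treated-to-vehicle ratio is at most 0.5. I am confident this tests your specification fairly, though much less sure the recipe will pass.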